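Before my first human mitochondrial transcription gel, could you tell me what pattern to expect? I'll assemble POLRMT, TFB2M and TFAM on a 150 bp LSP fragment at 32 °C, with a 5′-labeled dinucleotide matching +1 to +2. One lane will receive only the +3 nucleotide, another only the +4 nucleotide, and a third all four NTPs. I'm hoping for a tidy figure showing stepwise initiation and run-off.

Your layout assumes that a two-base primer stays where you would draw it on the template. Such drawings are unreliable guides to what a polymerase does with very short primers, especially where neighboring positions are alike, as the first three at LSP are.

On paper, you would get one added base in the first lane and nothing in the second. In practice, expect a slippage ladder in the first. In the second, expect a trimer, because the +4 nucleotide gets added ahead of its turn, probably on a misaligned primer. That product is a dead end, so the third lane will likely show less run-off than the promoter could deliver.

For a tidy figure, start from the 5′-phosphorylated +1 to +3 trinucleotide. Surprisingly, lengthening the repeat gives clean extension, whereas a +2 to +4 trimer, with its apparent anchor, performs poorly. We don't know why. Keep your three lanes with the +1 to +3 primer, and look for no ladder in the first, a strong four-base product in the second, and run-off of the predicted length in the third.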